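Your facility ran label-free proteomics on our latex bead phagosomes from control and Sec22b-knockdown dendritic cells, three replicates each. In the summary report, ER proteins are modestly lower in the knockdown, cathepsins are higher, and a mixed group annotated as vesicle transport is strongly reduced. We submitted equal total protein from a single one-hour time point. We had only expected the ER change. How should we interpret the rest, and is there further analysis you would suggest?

The most likely explanation is that knockdown phagosomes mature faster, which fits lower ER proteins with higher cathepsins. The transport group could reflect reduced ER-Golgi delivery, earlier loss of endosomal proteins, or depletion of IRAP storage endosomes, which normally slow maturation and can be lost after Sec22b knockdown. However, equal protein loading measures relative composition, so a gain in lysosomal material can make everything else appear lower.

I would suggest the following, starting with the existing data.

1. Split the transport group into ER-Golgi, early endosomal, recycling and storage endosome proteins, looking specifically for IRAP (Lnpep) and syntaxin 6 (Stx6). Remove Sec22b itself, and check whether a few proteins or imputed missing values drive the decrease.
2. Look for higher LAMP1, Rab7 and V-ATPase subunits, which would support faster maturation. If only cathepsins rise, consider altered expression or sorting.
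3. Check replicate clustering and mitochondrial, nuclear and ribosomal contaminants, since differences in purity could mimic the modest ER change. Use moderated statistics, such as limma, with false discovery correction.
4. Blot phagosomes loaded by equal bead number alongside whole-cell lysates. This separates altered recruitment from normalisation effects and changes in cellular abundance. If IRAP and syntaxin 6 are low or undetected, stain both alongside Sec22b in intact cells. Losing these endosomes would be a plausible, though unproven, cause of faster maturation independent of ER delivery.

One time point cannot establish a rate, so the most useful new experiment is a synchronised chase at 15, 30, 60 and 120 minutes, measuring LAMP1 and OVA degradation by phagosome flow cytometry. Include a rescue or second hairpin before attributing the changes, including any endosome loss, specifically to Sec22b.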